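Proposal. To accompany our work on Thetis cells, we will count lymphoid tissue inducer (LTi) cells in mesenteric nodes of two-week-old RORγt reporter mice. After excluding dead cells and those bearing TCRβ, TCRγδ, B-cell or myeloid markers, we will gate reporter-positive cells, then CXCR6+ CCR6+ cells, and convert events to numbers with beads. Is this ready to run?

Review. Contamination by RORγt-expressing T cells is the obvious concern, but both receptor types are excluded.

I also considered the use of one marker as an entry ticket. That produces an undercount when some real members of the population have too little of it to get in. It happens in these very nodes to Thetis cell subset I, whose RORγt is so low that a reporter gate loses 40–50%. Those cells must be counted as lineage-negative, CXCR6−, MHCII-high and NCAM1+, regardless of reporter.

Your target, however, is LTi cells. They depend on RORγt and express it strongly, so there is no comparable dim class for the threshold to cut away. The Thetis cells that it rejects were never part of this count. Set the boundary as usual with a reporter-free mouse, keep the reporter gate, and run the plan as written.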